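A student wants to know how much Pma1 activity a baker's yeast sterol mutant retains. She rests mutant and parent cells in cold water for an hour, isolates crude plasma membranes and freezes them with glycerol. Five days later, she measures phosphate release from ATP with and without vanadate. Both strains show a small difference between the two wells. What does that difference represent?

Write the total rate as T = P + B + R: Pma1, background sensitive to both vanadate and oligomycin, and resistant activity. With 400 µM vanadate, V = R. With 40 µM oligomycin, O = P + R. Her difference is therefore P + B, whereas P = (T − V) − (T − O). Oligomycin-resistant transporters break this derivation.

Starvation removes roughly four-fifths of P, and freezing about half, even with glycerol, potentially leaving only B detectable. She should measure all three rates in same-day membranes from unstarved cells. Losses vary, so she should test a thawed portion too.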